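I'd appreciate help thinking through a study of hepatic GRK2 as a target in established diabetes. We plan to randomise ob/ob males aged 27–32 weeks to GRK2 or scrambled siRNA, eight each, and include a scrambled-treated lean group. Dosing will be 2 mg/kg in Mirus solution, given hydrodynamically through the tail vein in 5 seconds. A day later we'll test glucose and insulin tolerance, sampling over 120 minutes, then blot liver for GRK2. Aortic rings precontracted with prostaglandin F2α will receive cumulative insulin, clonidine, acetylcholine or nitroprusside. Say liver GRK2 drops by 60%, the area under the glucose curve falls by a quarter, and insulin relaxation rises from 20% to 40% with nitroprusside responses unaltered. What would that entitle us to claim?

Attribution to the liver depends on where the siRNA enters cells. A roughly 60 g mouse receives 120 µg, or about 9 nmol, briefly giving around 1 µM in the circulation. However, unprotected siRNA enters cells poorly and clears within minutes. Hydrodynamic uptake relies on seconds of venous back-pressure through fenestrated liver sinusoids, which the aorta escapes. Some uptake in kidney or other organs is possible, but enough aortic silencing to double relaxation is unlikely. Blotting spare aorta would check this.

Injection volume also deserves attention. The usual 10% of body weight means roughly 6 ml against perhaps 3 ml of blood, so the volume should be adjusted for obesity and piloted. Liver injury takes a few days to settle and will overlap testing. Scrambled-treated obese mice share that injury, so it should not create the treatment difference, although it makes the lean comparison less exact.

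The results would support the claim that acute, predominantly hepatic GRK2 knockdown improves glucose tolerance and aortic insulin responsiveness in older ob/ob males. Unchanged nitroprusside responses point to an endothelial improvement, with smooth muscle sensitivity to nitric oxide unaltered. That makes hepatic GRK2 a credible target, while durability, strict liver exclusivity and the link from liver to vessel remain untested.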